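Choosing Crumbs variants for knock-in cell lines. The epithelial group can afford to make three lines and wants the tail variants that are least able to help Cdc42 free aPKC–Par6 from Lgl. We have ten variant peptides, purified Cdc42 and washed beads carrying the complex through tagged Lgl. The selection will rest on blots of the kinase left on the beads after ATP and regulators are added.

1. Preload the beads with 10 µM ADP and 10 mM MgCl2, trying 10–15 minutes. Washed complexes behave as mostly nucleotide-free, so ATP would otherwise skip the slow ADP departure that the regulators apparently accelerate, making weak variants look strong.
2. At 16 °C, add activated Cdc42 and peptide, then immediately 100 µM ATP. Cold and modest ATP keep release measurable over 15 minutes.
3. Confirm that preloading suppresses ATP-only release and wild type restores it, because ADP occupancy is inferred.
4. Choose by initial release rate, and repeat before ordering lines, since variant ranking is untested.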